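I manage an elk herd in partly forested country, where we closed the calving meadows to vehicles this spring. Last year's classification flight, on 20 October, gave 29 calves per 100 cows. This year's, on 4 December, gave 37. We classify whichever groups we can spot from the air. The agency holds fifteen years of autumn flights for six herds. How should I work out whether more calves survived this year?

First find out how much the ratio moves with the calendar. In caribou it can increase during autumn despite calf deaths, possibly because cows with young are slower to enter easily spotted groups. Your flights also miss animals, so December cannot be assumed the tougher test. Whether your elk show this pattern needs checking in the agency's records.

Model those ratios with day of year and year as predictors and a random herd intercept, keeping growing and declining periods apart. Confirm that flights have not simply become later each year, which would confound the predictors.

Call the daily slope b. Your December ratio, expressed at 20 October, is 37 − 45b. Compare that with 29, then recalculate with the upper and lower confidence limits of b, whatever its significance. Allow for sampling error in both flights too.

A seasonal rise of just over five calves per 100 cows a month would account for your whole increase. Claim a change only if it survives these checks, and fly on matching dates in future.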